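When you re-refine single-chain protein structures in REFMAC5 at resolutions worse than 3 Å, riding hydrogens usually raise R free, by about half a percentage point. They are positioned from their parent atoms and add no refined parameters, but it is unsafe to conclude that they cost nothing. Hand-tuning the X-ray weight also usually gives a slightly higher R free than automatic weighting.

Homologue restraints followed by a separate jelly-body run give the lowest R free more often than applying both together or either alone. No protocol wins for most structures, so start with this sequence and then compare alternatives.

1. Set MAKE HYDROGEN NO and keep automatic weighting. Add TWIN for twinned data.
2. Choose high-resolution homologues with at least 75% coverage and identity, preferably above 85% identity. Start with the closest by the sum of global and local r.m.s.d.
3. Generate ProSMART restraints with `-restrain_all -side -sigmatype 0`.
4. Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
5. Refine the output for 20 cycles with RIDG DIST SIGM 0.01 and no external restraints.
6. Compare with other homologue sets, hydrogen-bond restraints and jelly-body restraints alone. Choose the lowest Q-score, which combines R free and MolProbity percentile, because the best R free often does not coincide with the best geometry. LORESTR automates this comparison.

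Why hydrogens raise R free is unknown. Omitting them usually lowers it whatever the cause, but R free measures fit to withheld reflections, and any cost in clashes or geometry is unknown.

If your system differs or omission does not help, refine with and without hydrogens using identical settings and free reflections, then compare R free and clashscore. Omit them if they raise R free with no geometry gain, keep them if R free holds or falls without worse geometry, and weigh both measures when they conflict.

These effects hold in REFMAC5 5.8.0107 for single-chain proteins at 3.0–6.7 Å with high-resolution homologues. Hydrogens help slightly in a small minority of structures, with no known way to predict which. Homologues of 75–85% identity usually do worse than jelly-body restraints alone. The hydrogen penalty is untested at higher resolution, in other programs or versions, and in multi-chain complexes or nucleic acids, so let the paired comparison decide there.

For low-resolution protein refinement in REFMAC5, omit riding hydrogens by default, keep automatic weighting, and apply homologue restraints and jelly-body restraints in separate, consecutive runs.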